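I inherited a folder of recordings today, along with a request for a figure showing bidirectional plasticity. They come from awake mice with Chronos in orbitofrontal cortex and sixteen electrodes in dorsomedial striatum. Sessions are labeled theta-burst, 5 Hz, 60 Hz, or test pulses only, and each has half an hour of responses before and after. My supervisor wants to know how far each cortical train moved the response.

These traces arise when light drives cortical neurons and striatal electrodes pick up the summed currents that follow. Their size reflects synaptic strength, cortical excitability and drift, so a before-and-after difference alone tells me little.

Slice habits would have me label theta-burst "up" and 5 Hz "down." Some awake preparations do behave that way. Here I should expect both to track controls, with strong depression only after minutes of 60 Hz. Support for that is slim and labs report mixed outcomes, so I will check it in these files.

I will extract peak-to-peak amplitudes from the 100 ms after each pulse, keeping electrodes whose baseline values significantly exceed those from the preceding 100 ms. Each minute becomes 100 × amplitude / mean baseline amplitude. After averaging within mice, I will subtract the test-pulse group's change from each protocol's change and plot confidence intervals.

If 60 Hz depresses responses, I will know that this setup can detect change. If the other trains do nothing appreciable, the figure will show that and lose the word "bidirectional."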